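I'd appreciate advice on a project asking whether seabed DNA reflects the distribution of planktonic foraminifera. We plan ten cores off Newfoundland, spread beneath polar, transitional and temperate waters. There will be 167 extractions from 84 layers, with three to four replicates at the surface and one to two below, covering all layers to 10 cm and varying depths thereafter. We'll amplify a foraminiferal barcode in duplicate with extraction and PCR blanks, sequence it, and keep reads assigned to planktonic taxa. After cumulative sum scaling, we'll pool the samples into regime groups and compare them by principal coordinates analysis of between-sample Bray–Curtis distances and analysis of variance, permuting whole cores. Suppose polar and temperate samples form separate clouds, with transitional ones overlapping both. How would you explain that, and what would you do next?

Planktonic foraminifera live in assemblages that follow water masses, and some of their DNA sinks with shells and aggregates. If the seabed retains that geography, polar and temperate sediments should differ, while transitional sites should receive taxa from both.

Could unequal numbers of samples in the groups create the separation? It could matter if you merged each group's reads and compared taxon totals, since larger pools collect more rare taxa. Your distances are between individual normalised samples, however, and the ordination never uses the group labels. More samples fill out a cloud without moving it away from another of the same composition. Permuting whole cores also prevents heavily sampled cores from counting as many independent sites.

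Next, I would identify the taxa driving the separation, expecting more Neogloboquadrina pachyderma under polar water and more N. incompta and Globigerina bulloides towards temperate water. Compare the surface layers with shell counts from the same cores and with overlying water temperatures, then examine the shared upper 10 cm layer by layer to see how well the pattern persists with burial.

The separate clouds indicate a real difference in composition, and the transitional overlap is what mixing and seasonally shifting fronts should produce. Your seabed DNA would be reflecting the regional distribution of the plankton above.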